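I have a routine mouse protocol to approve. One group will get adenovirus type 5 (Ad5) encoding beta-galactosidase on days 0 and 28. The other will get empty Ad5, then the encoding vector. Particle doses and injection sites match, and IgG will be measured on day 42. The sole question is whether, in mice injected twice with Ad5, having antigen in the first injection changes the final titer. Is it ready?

I pause at any blank that could leave a lasting mark, since it may shift the response to whatever follows. Empty Ad5 can do this, usually lowering responses to an antigen that Ad5 delivers later. The direction varies among laboratories, so a claim about two doses versus one would need checking against buffer-first mice.

But what are we claiming? We want the antigen's contribution with vector exposure held constant. Both groups get the same particles on the same days, so both may well have their second dose blunted. That is part of the condition we're asking about. The only thing that differs is the first injection's insert, and empty vector is the right control for it.

I'll approve the two groups as written, and report the difference in mean log titers, with its confidence interval, as the antigen-specific effect of priming.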